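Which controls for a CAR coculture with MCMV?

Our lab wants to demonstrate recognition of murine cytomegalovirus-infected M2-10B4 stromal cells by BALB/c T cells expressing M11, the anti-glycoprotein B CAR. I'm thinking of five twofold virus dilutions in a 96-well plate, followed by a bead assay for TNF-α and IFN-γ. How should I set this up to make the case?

Most people would add uninfected stroma and control T cells, then point to the dose response. That can't identify the trigger, because those controls stay negative whether M11 sees cells or virus. Glycoprotein B on purified virions is enough to make mouse M11 cells release both cytokines in culture.

Reserve some rows without stroma. Each well gets 50,000 M11, irrelevant-CAR or non-transduced cells, plus medium, purified virions (multiplicity of infection 0.5–8) or a positive control of 1 μg/mL anti-CD3 and anti-CD28. Read them at 24 hours. An M11-only virion signal demonstrates activation by cell-free antigen. To see whether your stroma sheds enough, transfer cell-free infected and uninfected supernatants, collected over your coculture period, onto T cells. Silence there doesn't rule out virions acting locally.

Then show surface glycoprotein B on infected stroma, a response to virus-free antigen-expressing cells, and specific killing of infected stroma. Virus-encoded luciferase release at six hours can show killing, though it may miss activity. Attribute the bead results to cells, virus or both, and argue recognition from staining together with killing.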